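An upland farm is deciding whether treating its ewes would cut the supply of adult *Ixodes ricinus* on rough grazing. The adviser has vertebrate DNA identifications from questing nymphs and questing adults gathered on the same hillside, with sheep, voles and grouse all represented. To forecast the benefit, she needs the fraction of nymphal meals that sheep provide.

Usually, sheep's share of adult detections, A, is taken as that fraction. But larval DNA can survive two molts and rival nymphal DNA in frequency, so lone detections are undated and pairs may be two meals.

Let f be the larval fraction of adult detections, L sheep's share in questing nymphs, and N their nymphal share. With comparable cohorts and detectability, A ≈ fL + (1 − f)N, so N ≈ (A − fL)/(1 − f).

Vary f widely, reject impossible shares, and keep only forecasts that hold throughout. Carryover findings are few and mixed, so verify against nymphs collected from hosts.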